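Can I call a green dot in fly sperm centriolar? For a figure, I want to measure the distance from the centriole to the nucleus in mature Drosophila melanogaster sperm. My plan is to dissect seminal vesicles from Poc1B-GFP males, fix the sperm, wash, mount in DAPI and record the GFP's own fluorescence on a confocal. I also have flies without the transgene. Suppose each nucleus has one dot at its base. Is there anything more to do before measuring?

Yes, you can read that dot as Poc1B-GFP at the centriole, with the ordinary checks for a fluorescent protein.

A dot in this position deserves suspicion when mature fly sperm have been immunostained. Most fluorescent goat and donkey IgG secondaries label the nuclear base even when the primary is left out, which is why such stains call for a chicken IgY or alpaca VHH secondary. Your slides, however, go from fixation and washing straight into DAPI. They never meet an antibody, so secondary binding cannot contribute. Poc1B is also a real component of mature sperm centrioles.

The usual workflow is all you need.

1. Dissect transgenic and nontransgenic males in the same session. Fix both with a protocol that preserves GFP fluorescence, then wash and mount them alike and keep them out of the light.
2. Set laser power and gain on the transgenic sample so that the dots are clear and unsaturated. Collect DAPI and GFP sequentially to limit bleed-through from the compact nucleus.
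3. Image the nontransgenic sperm at those settings. They show how much green signal comes from autofluorescence, and they should lack the bright dot.
4. Take z-stacks through well-separated sperm heads, so that each dot can be assigned to its own nucleus.
5. Check the alignment of the two channels with multicolor beads, since an offset would enter directly into a short distance.
6. Measure from the basal edge of the DAPI signal to the center of the GFP signal, defining the edge in the same way for every cell. Sample several males and keep track of which sperm came from each.

There is no reason to buy antibodies or add a secondary-only slide. Go ahead with the measurement, and label the dot as Poc1B-GFP in your figure.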